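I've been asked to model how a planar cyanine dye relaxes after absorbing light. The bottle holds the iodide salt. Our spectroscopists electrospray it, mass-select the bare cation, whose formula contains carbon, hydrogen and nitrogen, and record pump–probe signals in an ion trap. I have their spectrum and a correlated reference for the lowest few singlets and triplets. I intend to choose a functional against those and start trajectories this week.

A rushed reading of "iodide" would send me hunting for states this ion cannot have. Iodine bonded to a π system brings high lone-pair charge-transfer states that dominate spin–orbit coupling, and functionals with little exact exchange put them much too low. That would call for a wider benchmark and more states in the dynamics.

But mass selection leaves the counterion behind. My molecule has no iodine lone pairs and no C–I bond. I'll select the functional on the low states as intended, check it along the relaxation path, and launch.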